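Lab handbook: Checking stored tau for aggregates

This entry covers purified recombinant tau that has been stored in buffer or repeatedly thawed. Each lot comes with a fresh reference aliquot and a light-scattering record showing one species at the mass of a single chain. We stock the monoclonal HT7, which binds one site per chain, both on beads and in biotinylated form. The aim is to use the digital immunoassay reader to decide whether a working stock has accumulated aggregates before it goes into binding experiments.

Use HT7 for both capture and detection. That arrangement causes trouble with proteins such as p53, whose native dimers and tetramers repeat the epitope and may call for a detector specific to unfolding. Our tau starts as single chains, so a captured molecule has no second HT7 site, and the usual design is appropriate.

1. Prepare buffer blanks, the reference aliquot and deliberately aggregated tau alongside the stocks. These show reagent background, the starting condition and whether the assay is working.

2. Bring the stocks and reference to the same protein concentration, and prepare several dilutions in duplicate. Monomer competes for capture sites, so unequal or excessive loading distorts the comparison.

3. Incubate 100 µL of each with HT7 beads for 30 minutes at 30°C, then wash. Washing removes free tau that would otherwise consume detector.

4. Add 0.3 µg/mL biotinylated HT7 for ten minutes and wash. Follow with 150 pM streptavidin-β-galactosidase for ten minutes, wash again, and read with substrate. Treat these as starting concentrations, because the best signal-to-blank ratio and range depend on the antibody.

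5. Include a calibration series of 15 nm carboxylated silica particles bearing PEG-spaced HT7 epitope peptide, coupled with EDC and sulfo-NHS. Aggregated tau varies too much between preparations to serve as a standard.

6. Convert readings to particle equivalents with a 1/y²-weighted four-parameter logistic curve. Take the detection limit from the mean blank plus 2.5 standard deviations, so that noise is less likely to be reported as aggregation.

7. Set aside any stock that reads reproducibly above both that limit and the reference. Such a rise indicates that chains have associated. If their size matters, follow up with pull-down and super-resolution imaging, since bead counts do not distinguish small assemblies from large ones.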